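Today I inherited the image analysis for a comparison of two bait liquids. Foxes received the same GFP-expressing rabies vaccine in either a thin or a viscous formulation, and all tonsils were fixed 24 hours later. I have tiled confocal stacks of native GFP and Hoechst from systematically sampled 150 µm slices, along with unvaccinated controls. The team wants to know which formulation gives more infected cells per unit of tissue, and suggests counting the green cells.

Before agreeing, I need to consider whether green cells represent infected cells in these samples. In fox tonsils that becomes unreliable from day 2, when nucleoprotein accumulates and some cells that stain strongly for it have no detectable GFP. For a series extending into those days, I would define infection by nucleoprotein staining.

These tonsils, however, were all fixed at 24 hours. The two markers coincide on day 1, and I have no later group to undercount. Counting GFP-positive cells suits the question, so I will go ahead.

1. I will have the files coded so that I cannot tell which liquid each fox received, and confirm that the acquisition settings match.
2. I will outline the tissue by the same anatomical rule in every slice, keeping the surface epithelium and excluding folds and tears.
3. I will set one GFP threshold from the unvaccinated tonsils and apply it to both groups.
4. I will search every sampled tile and count nucleated cells above that threshold. Following each cell through the stack will keep me from counting it twice, and I will reject fluorescent specks that do not belong to a cell.
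5. I will calculate surveyed volume from tissue area and usable imaging depth. Tiles without green cells stay in the total, because the foci are scattered and leaving out empty tissue would inflate the density.
6. I will divide each fox's total count by its total surveyed volume, giving one value per animal.
7. I will decode the groups, plot the individual values and estimate the difference with its uncertainty, treating foxes as the replicates.

My report will describe the result as infected-cell density at 24 hours, measured by GFP. The existing images are sufficient for that comparison.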